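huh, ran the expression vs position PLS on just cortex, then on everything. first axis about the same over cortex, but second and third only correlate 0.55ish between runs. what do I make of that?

Your first axis looks robust. The others can really differ, and the whole-brain versions may be better even for cortical claims. Cortex is comparatively uniform, so contrasts between structures can help PLS find axes running through it. They may also have rotated into each other, which happens easily when they have similar strength.

- Cross-correlate components two and three between runs on the shared cortical samples, ignoring sign, to spot swapping or mixing.
- Run canonical correlation on those two pairs. If both values are around 0.9 or higher, it's the same plane, so align them with Procrustes and interpret them together.
- If they're lower, start from the whole-brain fit, normalised across structures together, and select cortex only when mapping scores. Colour the scores by structure and look for gradients within cortex. Separation alone is no reason to reject the fit.
- The advantage isn't guaranteed, so regress independent cortical maps, such as T1w/T2w, on each run's three scores. Bootstrap the R² difference, and check against spin nulls and coordinates alone.

Before naming either axis, bootstrap both fits, by donor if possible. If those axes wander just as much within each fit, interpret only the first.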